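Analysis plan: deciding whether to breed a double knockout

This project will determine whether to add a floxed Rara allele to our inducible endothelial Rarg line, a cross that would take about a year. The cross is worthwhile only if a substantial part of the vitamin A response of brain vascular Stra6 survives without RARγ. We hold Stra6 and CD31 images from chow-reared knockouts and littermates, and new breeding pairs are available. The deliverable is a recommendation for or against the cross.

The existing images cannot settle this decision. Chow induced Stra6 before deletion, and expression carried over for weeks would resemble a contribution from a second receptor. We will treat those images as a maintenance comparison and base the recommendation on mice that lose RARγ before Stra6 is induced.

1. Dams will receive vitamin A-free food from embryonic day 14 through nursing. Pups will be weaned onto it at three weeks, with growth and health monitored.

2. At four weeks, knockouts and Cre-negative littermates will receive 2 mg tamoxifen intraperitoneally daily for three days.

3. At five weeks, six or seven mice per genotype will move to a matched diet containing 14,000 IU/kg vitamin A. Others of both genotypes will stay depleted. A separate control group will be supplemented throughout.

4. At six weeks, we will perfuse, collect brains with the brainstem attached, and verify deletion.

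5. In the rostral medial accumbens shell and posterior ventral cochlear nucleus, we will measure the percentage of CD31-positive vessel length that is Stra6-positive. Strong and weak staining will be scored separately, because pooling can hide a loss of strong signal. Meninges and choroid plexus, which stain regardless of diet, will serve as staining controls.

6. Depleted mice must show low signal, and refed controls must match the continuously supplemented group. Otherwise, we will adjust the depletion or refeeding period before proceeding.

7. Induction will be calculated as refed minus depleted signal, and dependence as 1 − (knockout induction / control induction).

Dependence near one will argue against the cross, however much staining the chow-reared knockouts retain. Substantial induction despite verified deletion will support it, although that would not identify RARα as the receptor responsible. Evidence for this schedule is limited to immunostaining, which makes step 6 essential, and our recommendation will apply to induction alone.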